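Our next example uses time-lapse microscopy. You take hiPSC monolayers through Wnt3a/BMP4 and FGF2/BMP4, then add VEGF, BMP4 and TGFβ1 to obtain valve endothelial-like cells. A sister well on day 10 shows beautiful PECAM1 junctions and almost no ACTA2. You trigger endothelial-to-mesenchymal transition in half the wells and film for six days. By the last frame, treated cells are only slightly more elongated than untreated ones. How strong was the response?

Calling it weak could be wrong, because your untreated cells may have elongated too. Early staining cannot exclude later drift, which BMP4 and TGFβ1 probably set in motion.

So start again, specifying those progenitors in E6 with just VEGF at 100 ng/mL, and leave the controls on that dose for the whole film. They should stay largely endothelial. Laboratories don't all see the same behaviour or timing, so test yours. On day 16, look for cobblestones, PECAM1 and nuclear NFATC1 in untreated wells before interpreting any difference.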